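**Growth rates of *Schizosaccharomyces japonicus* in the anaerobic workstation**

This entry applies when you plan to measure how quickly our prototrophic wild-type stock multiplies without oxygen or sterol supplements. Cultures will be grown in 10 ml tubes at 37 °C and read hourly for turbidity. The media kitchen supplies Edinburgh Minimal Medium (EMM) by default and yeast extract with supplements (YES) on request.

Trial EMM in the workstation before committing to it. It can give near-aerobic rates at 37 °C, but anaerobic results conflict between laboratories for reasons still undetermined.

1. Prepare replicate anaerobic EMM and YES tubes, plus aerobic EMM, so that one medium's failure is not read as oxygen dependence.
2. Carry viable *S. pombe* through both anaerobic media. It requires oxygen, so persistent growth calls for an oxygen check and a repeat.
3. Take aerobic overnights through an anaerobic preculture in the same purged medium, subculturing as exponential phase ends. Count only continued growth, because even *S. pombe* divides briefly.
4. Retain EMM if growth persists, since nothing needs fixing. Failures beyond anaerobic EMM call for checking the stock, media and workstation.
5. If only anaerobic EMM fails, at any stage, choose YES or, for defined work, yeast nitrogen base without amino acids containing 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. YES and this complete recipe work at 30 °C, so confirm growth at 37 °C and proceed.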